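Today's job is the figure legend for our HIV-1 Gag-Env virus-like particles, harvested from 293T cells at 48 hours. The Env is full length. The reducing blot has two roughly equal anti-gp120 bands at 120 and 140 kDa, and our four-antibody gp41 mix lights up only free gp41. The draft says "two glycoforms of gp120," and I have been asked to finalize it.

I cannot keep that wording yet. A gp41 mix can stain free gp41 strongly while missing gp160, which can run at 140 kDa, so half this signal may be uncleaved. I will write "gp120 and putative gp160." After confirming the epitope, I will probe with 2F5 (2 µg/ml), against the membrane-proximal external region, alongside gp160 and Env-free controls. Even faint specific staining at 140 but not 120 kDa supports precursor. The precedent is slim, so I will also look for PNGase F products near 60 and 90 kDa and for GNA lectin favoring the upper band.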